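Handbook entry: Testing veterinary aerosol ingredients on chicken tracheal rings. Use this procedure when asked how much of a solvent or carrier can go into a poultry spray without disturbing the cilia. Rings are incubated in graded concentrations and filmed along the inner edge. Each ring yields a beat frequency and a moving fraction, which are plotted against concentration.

1. Save medium for lactate dehydrogenase, then run resazurin on each filmed ring. Movement cannot prove survival, because both video numbers can persist in dead tissue.
2. Compute 100 × (ring − blank)/(vehicle − blank), using similarly sized rings from one bird for comparability.
3. Check a provisional 50% cutoff against pilot sections, then lock it. It is unvalidated, and deeper cells may mask epithelial death.
4. When leakage or epithelial loss confirms low viability, report the ring as cytotoxic and fit neither readout, since either could understate harm.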